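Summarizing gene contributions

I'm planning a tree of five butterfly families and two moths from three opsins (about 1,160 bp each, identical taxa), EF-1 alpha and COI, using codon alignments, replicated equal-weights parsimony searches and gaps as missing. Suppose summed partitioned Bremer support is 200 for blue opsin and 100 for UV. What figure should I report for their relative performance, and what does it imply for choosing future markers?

The first thing to consider is whether the totals are comparable, because a longer or more completely sampled gene can accumulate more support simply by supplying more data. Your opsins have about the same length and identical taxa, and are scored on the same tree, so length would have to differ far more than it does to explain a twofold gap. Blue opsin might have more informative sites, but that is part of what makes a marker useful per base sequenced. Dividing by informative sites or minimum steps would answer a separate question about support per unit of variation.

The other consideration is where the support falls. Partitioned Bremer values can be positive or negative, and their sum can be dominated by a few easy, shallow nodes. That would change your recommendation if most of blue opsin's extra 100 steps came from within families while UV supplied the support between them. Nothing you describe suggests that pattern, and your node-by-node values will show it without further analysis. The values also depend on the other genes in the matrix, since those help determine the best tree and its nearest alternatives.

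You can report that blue opsin contributed twice the summed partitioned Bremer support of UV opsin, 200 versus 100 steps, or about 0.17 versus 0.086 steps per aligned base. Give the subtotal for the between-family nodes alongside it. On this evidence, blue opsin is the better first choice of the two for similar butterfly sampling at similar depths, while UV still adds useful net support. The ratio describes their contributions to this combined parsimony tree, so it does not mean that blue is twice as accurate or will keep the same advantage in other groups.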